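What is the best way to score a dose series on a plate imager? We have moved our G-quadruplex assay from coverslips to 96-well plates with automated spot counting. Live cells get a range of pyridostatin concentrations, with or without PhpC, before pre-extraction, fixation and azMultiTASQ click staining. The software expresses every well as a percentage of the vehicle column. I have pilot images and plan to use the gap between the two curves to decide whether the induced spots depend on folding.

Best answer: Give each curve its own zero-pyridostatin baseline. Under this staining protocol, PhpC can raise counts without any ligand, by something like half in the nucleus and four- to fivefold in the cytoplasm. Scaled to vehicle, the PhpC curve could lie on or above the other even while its response to pyridostatin is suppressed. Automated counting does not remove that problem.

1. Put vehicle (V) and PhpC-only (P) wells on every plate, alongside ligand (L) and combination (PL) wells at each dose.
2. Pretreat with 20 µM PhpC for one hour, add pyridostatin and incubate four hours longer. Include 2 µM in the series. Use your pilot to choose the lowest subtoxic dose giving a dependable increase as the main test, since high doses may overwhelm PhpC.
3. Pre-extract, fix, stain with 20 µM azMultiTASQ for an hour and attach the dye.
4. Export nuclear and cytoplasmic counts separately, masking nucleoli and locking thresholds within each experiment. Draw outlines by hand if the software loses faint cytoplasm.
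5. At each dose, use mean counts to compute L/V, PL/P and R = (PL/P)/(L/V). You are looking for a clear ligand response together with R below one.
6. Test log R against zero across independent experiments, treating wells on one plate as technical replicates. A nonsignificant gap between PL and P is not enough.
7. Show P/V separately. Check that PL − P also falls short of L − V, because a raised baseline alone reduces fold changes. Inspect dense wells for merged spots.
8. Confirm with the same layout stained for γH2AX, which PhpC alone is not expected to change. This may take about 10 µM pyridostatin.

Support for this approach comes from one laboratory and is suggestive only. Other probes can show a fall with PhpC alone, so remeasure P/V whenever your protocol changes.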